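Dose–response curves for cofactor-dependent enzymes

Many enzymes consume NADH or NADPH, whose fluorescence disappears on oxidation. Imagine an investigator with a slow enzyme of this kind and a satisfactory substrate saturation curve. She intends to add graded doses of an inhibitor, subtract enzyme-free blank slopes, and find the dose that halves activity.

Compare replicate blanks and reactions at zero, middle and top doses first, on one plate at the intended substrate concentration. A saturation curve is insufficient assurance. AKR1C3 reducing etiocholanolone gives one, yet some blanks outrun its reactions, especially at high indomethacin concentrations, leaving no usable inhibition curve. How widely other enzymes share this failure remains unsettled. Retain fluorescence when blanks are equally bright across doses, with little drift or scatter beside the uninhibited rate. When their drift overwhelms the reaction, separate and quantify the product instead.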